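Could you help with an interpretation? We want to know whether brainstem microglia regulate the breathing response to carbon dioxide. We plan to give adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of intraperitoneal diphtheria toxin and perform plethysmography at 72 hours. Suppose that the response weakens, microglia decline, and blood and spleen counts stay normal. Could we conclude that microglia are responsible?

Your inference treats everything selected by a pair of markers as one cell type. Exclusivity only extends as far as people have looked, and beyond that, changes in another population get charged to the familiar one. Zebrafish researchers face this with calcein, a bone dye that also enters dead skin caps on the jaw. When those fall off, the bone appears to have lost mineral.

Your equivalent of those caps sits in the lung. Its interstitial macrophages actively express Tmem119 and Cx3cr1, and are cleared by roughly a tenth of your dose. Whether that alters breathing is unresolved, but normal blood and spleen cannot exclude it, so your conclusion would be premature.

Select tissues from body-wide expression data, then pilot 0, 50, 150 and 500 ng with harvests on days 1, 3 and 7. Include a 50 ng group in the breathing test, confirming intact microglia and continued lung depletion, since recovery starts around day 3. A weakened response in that group would argue against microglial loss as the sole cause.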